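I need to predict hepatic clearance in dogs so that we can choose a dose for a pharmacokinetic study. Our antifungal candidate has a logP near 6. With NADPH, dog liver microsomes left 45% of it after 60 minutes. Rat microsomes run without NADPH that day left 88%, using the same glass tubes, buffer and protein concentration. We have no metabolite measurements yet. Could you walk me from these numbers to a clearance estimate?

Hold the scaling until you have incubated the dog microsomes without NADPH. A compound this hydrophobic can go missing without being metabolized, and one preparation may lose about half while another loses little under matching conditions. If the dog control also leaves 45%, your apparent turnover vanishes. Even a preliminary clearance would therefore be unfounded. What you can record today is 45% recovery, with the metabolized fraction unknown.

1. Run replicate dog incubations with and without cofactor, plus a blank lacking microsomes. Differences in background are not well enough documented to predict, so yours must be measured.
2. Sample at zero and several early times, extract identically, and check the measured starting concentration against the nominal one.
3. Express NADPH-dependent loss as 100 × (parent in dog control − parent in dog reaction) / starting parent.
4. If background or scatter is comparable to that loss, measure products with authentic standards and treat their sum as a minimum.

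Carry a rate into your clearance model only once it is resolved and comes from the early, linear period.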